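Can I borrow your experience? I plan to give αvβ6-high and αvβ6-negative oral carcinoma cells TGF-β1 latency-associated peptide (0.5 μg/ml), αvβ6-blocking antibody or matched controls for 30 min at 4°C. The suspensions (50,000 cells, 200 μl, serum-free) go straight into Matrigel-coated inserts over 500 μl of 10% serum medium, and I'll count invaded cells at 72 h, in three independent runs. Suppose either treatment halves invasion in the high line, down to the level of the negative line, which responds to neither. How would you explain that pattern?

I'd take it to mean that the extra invasion of the high line depends on αvβ6, and that soluble latency-associated peptide (LAP) blocks it by occupying the integrin. The remaining half is most likely a baseline that both lines manage without αvβ6.

LAP carries an RGD motif that αvβ6 binds tightly. Fixed to a surface, it would give a cell something to pull on, but in solution it just competes for the binding site. Your cold incubation lets it load the receptors with little internalisation. The cells then can't use that integrin to engage ligands such as fibronectin, from the serum or their own secretion, so they lose traction and perhaps signals that promote protease production. The counts wouldn't separate those two mechanisms.

Could a 30-minute treatment really matter three days later? Well, you aren't washing the cells, so both reagents go into the insert with them. Even complete mixing with the lower chamber would only dilute them from 200 to 700 μl, or 3.5-fold. Any loss of blockade would also shrink the effect, so it couldn't account for a halving.

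Over 72 hours I'd also think about whether you simply had fewer cells, or whether LAP was mopping up active TGF-β. But general toxicity or an effect on the serum attractant should show in the negative line too, and that line doesn't respond. Meanwhile, an antibody against the integrin brings the high line down to the same level as LAP does, while the matched controls don't. Two quite different reagents agreeing, only in cells that carry their shared target, is persuasive.

So if the pattern holds across your three runs, αvβ6 accounts for about half of the high line's invasion in this assay, and soluble LAP inhibits that component as effectively as the antibody.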